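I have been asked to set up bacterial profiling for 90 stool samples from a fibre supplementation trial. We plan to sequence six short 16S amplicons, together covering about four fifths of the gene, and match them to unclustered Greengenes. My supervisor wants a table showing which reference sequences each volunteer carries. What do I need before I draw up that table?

I need to know how many entries our reads can single out. Six such regions greatly shrink the groups of indistinguishable sequences, yet leave only about 40% of entries unique in unclustered May 2013 Greengenes. Coverage alone would make me overpromise. I will run in silico PCR with our primers on our release, keep only the bases we read, group entries identical across all regions, and count those standing alone. That fraction sets what I promise, and the table gets one row per group, with its effective number of candidate sequences.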